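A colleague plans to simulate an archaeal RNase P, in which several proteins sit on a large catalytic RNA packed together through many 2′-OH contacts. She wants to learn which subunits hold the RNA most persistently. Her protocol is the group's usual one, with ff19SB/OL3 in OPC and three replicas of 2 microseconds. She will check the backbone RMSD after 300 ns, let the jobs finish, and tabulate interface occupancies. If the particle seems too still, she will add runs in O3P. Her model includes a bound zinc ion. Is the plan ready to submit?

The plan needs a different primary setup. In microsecond runs OPC disrupts some intricate RNA folds, often after 500 ns, so her early check could pass before trouble begins. In the ribosomal L1 stalk, much of the protein-RNA interface goes even sooner than the fold, with either ff14SB or ff19SB, whereas SPC/E largely preserves both. Whether RNase P would lose its interfaces too is not established, but such a loss would appear in her table as weak binding.

The fallback should be dropped. Polarizable O3P with ff19SB/OL3 disorganizes some RNA-bound proteins in a few hundred nanoseconds, from the long loops and termini onward. The livelier trajectory she hopes for could be a subunit losing its fold.

I recommend these revisions.

1. Begin with ff14SB/OL3 in SPC/E, which may be safer for runs this long and RNA this rich in 2′-OH tertiary contacts.
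2. Use ion parameters made for that water. Run at 310 K and constant pressure, repartitioning hydrogen masses for 4 fs steps.
3. From the experimental model, define native contacts inside the proteins, at each interface and within the RNA tertiary structure. Follow them for the full 2 microseconds.
4. If she still wants OPC runs, match them to the SPC/E replicas in starting structure, conditions and length. Contact loss that repeats, lasts and does not occur in SPC/E should be read as probable damage. She should look directly at each affected region before interpreting its occupancies.
5. Monitor the zinc, which often escapes when unrestrained, even in fixed-charge water. Should it leave, restraints are the first thing to try, in a short run that shows whether it stays coordinated.

With those edits made, she should submit the SPC/E replicas first and rank the subunits once the complete contact histories are in.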